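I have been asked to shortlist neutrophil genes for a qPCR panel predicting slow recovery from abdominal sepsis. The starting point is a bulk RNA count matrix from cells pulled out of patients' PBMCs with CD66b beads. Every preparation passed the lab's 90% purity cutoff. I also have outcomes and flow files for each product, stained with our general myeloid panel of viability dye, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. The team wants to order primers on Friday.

Before ranking anything, I need to know whose RNA this is. Selection from septic PBMCs can retain CD66b-low CD14⁺CD15⁻ monocytic cells as well as CD66b-high granulocytes, and the purity cutoff accepts either. My best "neutrophil gene" might simply reflect how many monocytic cells reached each tube.

I will reopen the flow files, include monocytes in the scatter gate and display live singlets as CD66b versus CD14. CD15 will only support the assignment, since it can separate these subsets poorly in sepsis. There is no well-established monocytic share to borrow, so I need each patient's own fraction, f.

Even a small fraction matters because monocytes generally yield more RNA than mature neutrophils. With relative yield r, their RNA share is fr/(fr + 1 − f). If I assume a fivefold yield, a tenth of the cells supplies over a third of the RNA.

Next I will see whether VCAN and CSF1R rise with f, then compare recovery groups with f as a covariate. Candidates that survive go on a provisional shortlist. Calling them neutrophil genes must wait for confirmation in sorted CD66b-high CD14⁻ cells.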